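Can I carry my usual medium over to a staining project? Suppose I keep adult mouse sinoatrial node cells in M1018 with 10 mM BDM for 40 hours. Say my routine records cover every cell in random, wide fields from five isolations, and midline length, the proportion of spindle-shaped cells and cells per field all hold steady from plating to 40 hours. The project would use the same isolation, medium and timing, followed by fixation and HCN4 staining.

A quick answer telling you to replace BDM would misjudge your cultures. Adult mouse sinoatrial cells can shorten and round up within 40 hours in that medium, with a few fresh-looking ones disguising the change, and that is when 20 µM (S)-nitro-blebbistatin helps. But labs get different outcomes, so what counts is whole-field scoring of your own cells. Your records already provide it, showing that length, shape and number hold over the full period under the same protocol. Keep your medium and go ahead with the staining.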